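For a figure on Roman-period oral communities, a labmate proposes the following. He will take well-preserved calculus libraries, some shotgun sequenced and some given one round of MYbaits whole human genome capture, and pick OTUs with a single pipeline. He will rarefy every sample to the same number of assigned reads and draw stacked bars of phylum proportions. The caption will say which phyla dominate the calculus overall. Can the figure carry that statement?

Rarefy to a common number of assigned reads, just as he proposes. At equal assigned depth, captured and shotgun calculus give similar overall phylum proportions, so both kinds of library can go into this figure.

Capture causes trouble when someone predicts usable depth from an apparent 16S count. The workflow cuts the share of those reads that receive an OTU to roughly half in calculus, without lowering the 16S proportion, and a forecast borrowed from shotgun data then comes out too high. His plan contains no such forecast. He counts reads after assignment, so whatever failed to be assigned has already been left out when he equalizes the samples.

His claim also stays at the right level. Genus comparisons or dentin profiles would need a paired check first, but he is asking only which phyla dominate calculus. That purpose requires neither a correction factor nor additional sequencing. He should draw the bars as planned and use them to describe the broad community structure.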